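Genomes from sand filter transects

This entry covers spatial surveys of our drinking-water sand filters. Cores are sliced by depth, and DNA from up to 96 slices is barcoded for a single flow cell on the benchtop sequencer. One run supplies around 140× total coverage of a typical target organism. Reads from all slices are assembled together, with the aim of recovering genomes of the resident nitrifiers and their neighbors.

1. Divide the run's coverage by the slice count before preparing libraries. A full plate gets about 1.5× per slice. Counts that sparse let noise and pseudocounts distort the log coverages used by binners such as CONCOCT.
2. Match the loading to the software, because this choice matters most. For a coverage-based binner, begin with 14 slices at 10× from contrasting depths, accepting that very localized organisms may be missed.
3. When the whole plate is needed, run MetaGen on raw read counts for contigs exceeding 1 kb. Its multinomial mixture groups contigs by how their reads divide among slices, so thin slices still add information.
4. Map each barcode separately under either plan. One pooled profile discards the spatial differences that distinguish genomes.
5. Rehearse with simulated reads, splitting one run into 5, 10, 20, 40 and 80 slices and comparing precision, recall and adjusted Rand index. Labs disagree about the penalty, and these loadings are only starting points.
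6. Inspect single-copy genes in the finished bins, since organisms with proportional abundances can be merged.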